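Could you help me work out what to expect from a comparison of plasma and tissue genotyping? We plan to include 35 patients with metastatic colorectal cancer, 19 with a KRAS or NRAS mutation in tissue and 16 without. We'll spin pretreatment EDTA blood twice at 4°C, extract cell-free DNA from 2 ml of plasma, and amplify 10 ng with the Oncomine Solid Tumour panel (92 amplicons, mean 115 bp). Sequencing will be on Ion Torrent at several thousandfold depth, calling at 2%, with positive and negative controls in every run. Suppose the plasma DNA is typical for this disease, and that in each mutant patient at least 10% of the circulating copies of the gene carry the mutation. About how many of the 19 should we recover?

The first thing I'd check is whether enough mutant fragments can span both primers. Cell-free DNA peaks near 166 bp, and tumour-derived fragments are often somewhat shorter, around 145 bp. With random breakpoints, a 115 bp amplicon fits on roughly 30% of the former and 20% of the latter, so most molecules are indeed lost to the assay.

But how many remain? Ten nanograms is about 3,000 haploid genomes, of which at least 300 carry the mutation. That leaves roughly 60 amplifiable mutant copies against about 800 normal ones, giving an observed fraction near 7% in the weakest case. At several thousandfold depth, that means a couple of hundred mutant reads, and sampling noise of about one percentage point would not bring it near 2%. To fall below the threshold, mutant fragments would have to amplify more than five times less efficiently than normal ones, whereas I estimate about one and a half times. A particularly long RAS amplicon would narrow the margin, so the individual lengths are worth a glance, but typical fragmentation should not erase these calls.

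I'd also consider whether 2 ml supplies enough DNA. Metastatic colorectal cancer commonly yields tens of nanograms per millilitre, so 10 ng is usually attainable, and even half that would leave about 30 usable mutant copies. Leukocyte lysis could dilute the signal if the EDTA tubes sat for a long time, but separation within a few hours and the double spin keep that small. The panel covers the usual KRAS and NRAS hotspots.

Under your assumptions, I'd expect to recover essentially all 19, with perhaps one lost to a poor library or unusual sample. Lower recovery in a real cohort would most likely reflect patients shedding much less mutant DNA than the 10% you have stipulated.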